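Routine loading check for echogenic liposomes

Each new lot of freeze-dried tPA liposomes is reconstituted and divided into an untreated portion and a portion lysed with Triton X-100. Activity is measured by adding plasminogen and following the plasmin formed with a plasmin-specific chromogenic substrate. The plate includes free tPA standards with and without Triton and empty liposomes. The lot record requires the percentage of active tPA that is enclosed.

Use the ordinary intact-versus-lysed calculation. It can fail when tPA is read directly with a small peptide, which enclosed enzyme may also cleave. Here tPA must act on plasminogen, a protein that does not reach the enclosed pool, so no PAI-1 protection step is needed.

1. Handle the untreated portion gently, because damaged liposomes expose enzyme and lower the result.
2. Subtract blanks lacking tPA, because plasminogen can contain traces of plasmin.
3. Convert each signal to active tPA using standards with matching detergent and lipid, since either can affect the coupled reaction.
4. Confirm that two dilutions give the same stock concentration, which shows that the assay is in range.
5. Record **100 × (lysed − intact)/lysed**. The intact value represents free and surface-bound enzyme, and lysis adds the shielded remainder.
6. For a new formulation, check that more Triton reveals no more enzyme against matched standards. Labs report mixed results on how much lysis adds with these liposomes, and incomplete lysis would understate loading.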